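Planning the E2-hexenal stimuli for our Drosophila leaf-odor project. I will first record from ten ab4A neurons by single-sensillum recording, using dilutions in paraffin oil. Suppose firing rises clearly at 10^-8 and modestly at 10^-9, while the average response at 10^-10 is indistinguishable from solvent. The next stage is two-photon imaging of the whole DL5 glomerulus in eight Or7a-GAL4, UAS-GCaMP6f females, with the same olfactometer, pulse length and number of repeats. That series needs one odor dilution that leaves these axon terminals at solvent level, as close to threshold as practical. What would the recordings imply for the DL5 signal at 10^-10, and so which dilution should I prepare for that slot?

We would be carrying a negative result from one measurement to another, so we should compare what each can detect. The olfactometer, pulse and repeats match, and ab4A neurons are the Or7a cells that supply DL5, so neither delivery nor cell identity should separate them. What changes is how many neurons we sample.

Our ten recordings each contain spontaneous firing, against which an extra spike or two is easily lost. With a clear response at 10^-8 and a modest one at 10^-9, the curve probably tails off through 10^-10 without reaching zero. Each DL5 collects a few dozen axons from the two antennae, so eight flies give us a few hundred neurons. If their noise were independent, that would improve sensitivity to a small shared increase roughly fivefold, enough to expose a response that the electrodes missed.

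We should not assume we get all of that gain. GCaMP6f reports small rate changes imperfectly, and movement, solvent responses and differences between flies do not average away across axons. Presynaptic inhibition could also trim the signal, although such weak stimulation should recruit little. These limits might leave 10^-10 looking blank, but the sensillum result cannot assure us of that.

The slot has to sit at solvent level first and near threshold second. Another tenfold dilution puts us a hundredfold below a merely modest response, and on the low end of the curve that should offset most or all of the pooling advantage. Going further would sacrifice closeness for little benefit.

Let's prepare 10^-11 for that slot. At 10^-10 there is a real risk of a small DL5 response despite the flat single-neuron average. We can be reasonably confident, though not certain, that 10^-11 will leave the terminals at solvent level.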